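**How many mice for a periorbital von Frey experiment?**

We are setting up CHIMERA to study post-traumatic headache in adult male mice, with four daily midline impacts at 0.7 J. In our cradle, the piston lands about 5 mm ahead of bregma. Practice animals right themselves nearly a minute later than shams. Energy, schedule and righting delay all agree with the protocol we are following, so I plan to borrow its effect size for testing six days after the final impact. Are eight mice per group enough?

**Best answer**

Righting times and facial thresholds come from different processes. The first reflects loss of consciousness, while the second reflects trigeminal sensitization, which can depend on a few millimeters of placement. On your schedule, expect hits over bregma to lower thresholds clearly. At your forward position, expect similar righting delays but near-sham thresholds. Eight mice per group will probably show no detectable allodynia.

Move the contact point to bregma first. Fix the head using external landmarks, ink the piston, and check the mark. Borrow effect sizes only from work using the same site.

Because your rig is new, pilot sham, bregma and your current position, with both impact groups at 0.7 J. Fit threshold = sham mean + site effect, and calculate the bregma-minus-forward difference with its confidence interval. Size the main experiment from the effect and variability at your chosen site. Confirm the phenotype with grimace scores around day five and trigeminal Egr1 around day seven.

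Evidence on placement is thin, and forward hits might still cause small or differently timed changes.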